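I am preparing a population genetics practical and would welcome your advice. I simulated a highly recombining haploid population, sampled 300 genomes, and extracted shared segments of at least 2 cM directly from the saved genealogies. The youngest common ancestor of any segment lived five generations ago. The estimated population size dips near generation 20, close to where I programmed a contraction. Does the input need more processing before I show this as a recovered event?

Shared segments arise when genomes inherit the same stretch from one ancestor, and your genealogies date each ancestor exactly. Segments younger than 1.5 generations, shared by immediate relatives, can create a spurious IBDNe dip near generation 20. Your youngest is five generations old, so filtering for them would remove nothing. Use the input as it stands, keep 2 cM, and present the dip as the estimated contraction. Performance has been mixed across labs, so check its timing and depth against your programmed history using a few more random seeds.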